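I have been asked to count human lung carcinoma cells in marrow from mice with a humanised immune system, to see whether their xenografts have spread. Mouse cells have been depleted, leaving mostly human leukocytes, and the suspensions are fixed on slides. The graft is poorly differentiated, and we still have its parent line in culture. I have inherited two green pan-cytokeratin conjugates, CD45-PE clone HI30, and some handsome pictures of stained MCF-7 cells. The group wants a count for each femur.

A quick count could declare marrow clear when it contains tumour. MCF-7 is rich in cytokeratin, whereas this graft may have very little. If so, even both conjugates together might show me only a tenth of the cells. Recognising more isoforms does not guarantee enough light from a scarce protein.

I need unlabelled primaries, each of which can collect several bright secondaries. That means replacing HI30, because it is mouse IgG1 like my primaries and would attract green signal to the human leukocytes. I will order the IgG2a clone 5B1 and an IgG1-specific secondary. A general anti-mouse reagent would bind both subclasses.

My bench plan is as follows.

1. I will permeabilise the fixed cells and work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block, covering residual mouse cells too.
2. I will apply CK3-6H5, AE1 and AE3 for 30 minutes, trying 5 µg/mL first, and wash three times.
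3. I will add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes.
4. After three more washes, I will image and score nucleated cells with cytokeratin and no CD45.

The parent line, tumour-free humanised marrow and a slide without cytokeratin primaries will determine my concentrations, exposures and cutoffs. That last slide should also reveal any secondary binding to endogenous mouse immunoglobulin.

I cannot assume that experience with a few lines in blood transfers to marrow. I will run replicate spikes of about 10, 100 and 1,000 cells, calculate 100 × detected / spiked, and check linearity. If the percentage disappoints, counting before staining and trying both stains on matched aliquots will separate loss from faintness. My report will say that recovery is incomplete and that cells without cytokeratin go uncounted.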